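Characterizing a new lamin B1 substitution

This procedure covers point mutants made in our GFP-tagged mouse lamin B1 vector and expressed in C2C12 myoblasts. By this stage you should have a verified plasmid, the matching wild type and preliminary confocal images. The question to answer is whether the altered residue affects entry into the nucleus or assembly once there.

Most people look for a rim and then confirm it by photobleaching. However, the farnesyl anchor can make a faulty lamin pass both checks. That warning rests on limited work in flies, so test it here as follows.

1. Prepare wild type and every mutant with and without a cysteine-to-serine change in CaaX. Blocking farnesylation exposes defects that anchoring covers.
2. Compare within each background at similar expression, because unanchored wild type also targets the rim less well.
3. Score about 200 cells each at 24 and 48 hours, as import takes time. Require 75% of the signal for a nuclear or cytoplasmic call, and label the others mixed.
4. Bleach rim, nucleoplasm and cytoplasm separately, with free GFP as a reference, since mobility depends on location.
5. Check assembly outside cells, where native lamins cannot help. Incubate purified protein for an hour at 0.1 mg/ml in physiological buffer, spin at 12,000 g for 20 minutes, and compare supernatants with wild-type and nonpolymerizing controls. Aggregates also sediment.
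6. Withhold any claim of no effect until both backgrounds are tested, because an anchored match is inconclusive.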